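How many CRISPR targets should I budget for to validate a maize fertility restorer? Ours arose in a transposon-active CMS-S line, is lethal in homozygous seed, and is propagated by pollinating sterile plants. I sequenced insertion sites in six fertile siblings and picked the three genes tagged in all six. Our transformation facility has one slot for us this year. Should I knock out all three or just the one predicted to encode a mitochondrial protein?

Rebuild the list first, including genes tagged in five of six plants. CMS-S crosses select pollen carrying newly arisen restorers, so a fertile sibling can lack yours entirely. If that happens 5% of the time, your filter misses the gene with probability 1 − 0.95^6, about one in four. The rate is uncertain, so check it by genotyping more siblings. Confirm noncarriers by PCR and cross them with a known CMS-S heterozygote. Normal kernels indicate another restorer, leaving the candidate eligible, whereas about half defective kernels count against it. Then choose your targets.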